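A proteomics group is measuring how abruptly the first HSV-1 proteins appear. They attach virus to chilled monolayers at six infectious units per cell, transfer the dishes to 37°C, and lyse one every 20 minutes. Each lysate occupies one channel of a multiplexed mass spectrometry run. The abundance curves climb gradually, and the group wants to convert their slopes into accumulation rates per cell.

Let a cell starting at time T contain f(t − T) of a protein. A lysate reports the average of f(t − T) over all cells, so scattered starts flatten even an abrupt rise.

Write T = E + N, the time to nuclear entry plus the subsequent delay. If these are independent, Var(T) = Var(E) + Var(N). Perfectly synchronized entry removes only the first term, and the second appears substantial. Likewise, the infected fraction, 1 − exp(−MOI), contains no timing information.

We therefore need conditions that compress T itself. Empirically, 39°C helps most, while a multiplicity near 20 shortens the first-to-median lag. Bind that dose for one hour at 4°C, rocking every 15 minutes. Wash once with cold PBS, shift rapidly to 39°C at time zero, and stay there. Verify warming in a dummy dish and include equally heated, time-matched mocks.

Residual scatter still flattens slopes, and the rates describe 39°C. Evidence mostly concerns early expression from a heat-responsive reporter in Vero cells, so compare single-cell onsets of a native viral gene at both temperatures.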